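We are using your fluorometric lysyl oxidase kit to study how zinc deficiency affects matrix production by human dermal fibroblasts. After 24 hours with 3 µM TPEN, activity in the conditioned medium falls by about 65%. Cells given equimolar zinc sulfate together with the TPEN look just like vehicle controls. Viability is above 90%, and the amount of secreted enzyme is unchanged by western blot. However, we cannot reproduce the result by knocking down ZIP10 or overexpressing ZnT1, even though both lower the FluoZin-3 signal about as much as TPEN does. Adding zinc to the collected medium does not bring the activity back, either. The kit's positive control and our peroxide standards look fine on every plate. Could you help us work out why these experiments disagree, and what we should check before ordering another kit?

The likeliest explanation is copper depletion, and you shouldn't need another kit. Lysyl oxidase requires copper, so depleted cells can secrete normal amounts of inactive enzyme. With oxygen present, TPEN can strip even tightly bound Cu(I) by trapping it as Cu(II). Equimolar zinc occupies TPEN and blocks this too, while your genetic manipulations largely spare copper.

1. Spike untreated conditioned medium and a peroxide standard with 3 µM TPEN to check for direct inhibition or assay interference. If either drops, desalt samples before assaying.
2. After TPEN treatment, wash the cells and collect fresh medium with 1 to 5 µM copper, zinc or neither. Faster recovery with copper supports this explanation. Supplementing collected medium may fail because the enzyme's cofactor forms during biosynthesis.
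3. Confirm with the permeant Cu(I) chelator PSP-2 alongside TPEN, titrating up to 10 µM for 24-hour viability. It should lower activity unless preloaded with equimolar Cu(I). Bathocuproine disulfonate, around 100 µM for 48 hours, is a fallback, but it stays outside cells, so a negative wouldn't exclude copper.

Include 500 µM BAPN blanks, and use zinc-depleted, copper-replenished medium for your deficiency studies.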